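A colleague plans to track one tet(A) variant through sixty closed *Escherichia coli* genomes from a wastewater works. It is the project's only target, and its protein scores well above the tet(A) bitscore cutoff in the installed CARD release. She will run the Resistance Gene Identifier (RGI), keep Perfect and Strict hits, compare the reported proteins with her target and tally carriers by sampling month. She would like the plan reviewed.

The thing to ask of a screen like this is whether a real copy of the target could fall below its gene's cutoff. RGI would class such a copy as Loose, and it would be missing from her output unless nudged to Strict. This happens to a full-length, 99%-identical floR variant in *Flavobacterium psychrophilum* with the online RGI of 2023–2024. Where a target's standing is unknown, it is sensible to run a known carrier and, if that is missed, to try judging Loose hits by identity and coverage with a second tool as a cross-check.

Here the target's standing is already known. It clears the cutoff comfortably in the very release she will use. The same protein aligned to the same reference earns the same bitscore in any genome, so intact copies will appear in the categories she keeps. Other variants that might score lower are outside her question, and her protein comparison will separate the target from its relatives.

The plan is sound, and she should run it as written.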